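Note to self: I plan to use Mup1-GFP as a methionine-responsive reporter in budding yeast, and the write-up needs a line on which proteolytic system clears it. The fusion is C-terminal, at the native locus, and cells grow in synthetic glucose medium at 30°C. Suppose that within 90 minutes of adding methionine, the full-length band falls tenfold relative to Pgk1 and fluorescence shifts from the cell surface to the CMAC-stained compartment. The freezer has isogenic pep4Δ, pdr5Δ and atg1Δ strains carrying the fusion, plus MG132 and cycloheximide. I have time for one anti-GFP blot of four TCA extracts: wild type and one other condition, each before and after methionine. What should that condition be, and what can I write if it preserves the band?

Mup1 is a plasma membrane permease, and methionine sends its fluorescence to the CMAC-stained vacuole while the full-length band disappears. That points to ubiquitin-triggered endocytosis, sorting through multivesicular bodies and vacuolar proteolysis, so pep4Δ is the natural comparison.

If that choice left me with the wrong sentence, the likeliest reason would be that the fluorescence and the blot were following different pools, with a little GFP accumulating in the vacuole while the proteasome destroyed most of the fusion. But the surface signal itself moves, and proteasomal clearance would require extracting a protein with many membrane spans. Ubiquitination is no argument for that route, since here it serves as a sorting signal. MG132 in pdr5Δ would also be hard to read, because it can deplete free ubiquitin and impair sorting indirectly.

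Could the band fall simply because synthesis stops? Ninety minutes is about one doubling at most, so dilution explains roughly twofold, and cycloheximide does not earn the lanes. The atg1Δ strain tests an unlikely delivery route rather than the proteases. Loss of Pep4 also impairs maturation of other vacuolar proteases, so redundancy is unlikely to hide the effect.

Preservation in pep4Δ would show that breakdown depends on vacuolar proteolysis. It would not show that Pep4 makes the cuts itself, or that the fusion stays at the surface, since I expect it to reach the vacuole intact.

I will run wild type and pep4Δ, each before and 90 minutes after methionine, comparing each strain with its own starting level relative to Pgk1. I will keep the region near 27 kDa on the blot, where free GFP should rise in wild type and be largely absent in the mutant. If the full-length band persists, I can write, “Following methionine addition, Mup1-GFP is delivered to the vacuole and degraded in a Pep4-dependent manner.” I am very confident of the choice and expect that result.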